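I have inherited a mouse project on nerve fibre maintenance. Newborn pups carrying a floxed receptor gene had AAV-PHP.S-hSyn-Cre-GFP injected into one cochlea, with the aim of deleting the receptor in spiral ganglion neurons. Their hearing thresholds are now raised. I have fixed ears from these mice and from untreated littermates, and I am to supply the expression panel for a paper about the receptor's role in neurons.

Our interpretation needs Cre to have stayed in neurons, and I cannot take that from hSyn. This capsid and promoter can label most inner hair cells in neonatally injected gerbils. Whether our mice behave likewise is something I must check.

Routine mid-modiolar cryosections would give me only a few hair cells per turn, making a negative nearly meaningless. After decalcifying, I will cut slabs about 220 µm thick, perpendicular to the modiolus, trying a spare ear first to see that they hold a hair cell row beside its ganglion.

I will stain GFP with calretinin and parvalbumin, using position to help identify cells, then clear the slabs for confocal imaging. My hair cell cutoff will be the non-neural background mean plus two standard deviations. I need total and positive hair cells per 100 µm, and neurons per ganglion volume.

Comparing totals with the littermates matters too, since cell loss from injection could raise thresholds. If hair cells carry Cre, I cannot attribute the hearing change to neuronal deletion alone.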